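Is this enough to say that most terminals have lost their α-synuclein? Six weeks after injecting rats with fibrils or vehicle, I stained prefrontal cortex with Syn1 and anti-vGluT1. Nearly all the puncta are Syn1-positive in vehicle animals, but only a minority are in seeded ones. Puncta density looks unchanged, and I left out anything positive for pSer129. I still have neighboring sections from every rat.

Immunofluorescence reports the epitopes an antibody can reach, so hidden protein looks just like absent protein. Syn1 needs residues 91–99, right beside the fibril core, and aggregation may cover them even in puncta without pSer129.

Use those neighboring sections to compare Syn1 with a C-terminal antibody such as Syn9027 (130–140). Run one series per antibody, each with vGluT1, and keep pSer129 on a third because it could compete. Draw your masks from vGluT1, subtract background and take a mean for each rat. For each antibody, work out 100 × (1 − seeded mean / vehicle mean), along with the positive fraction at a fixed threshold from its own negative control.

Put the two intensity losses up front. If both show a decline, depletion is supported. They can be close even when one antibody scores most puncta negative and the other scores most positive. In that case, write that terminals are dimmer but retain protein.

Support for masking is still limited, so check other explanations by moving the thresholds and confirming that both antibodies label similar fractions in vehicle rats.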